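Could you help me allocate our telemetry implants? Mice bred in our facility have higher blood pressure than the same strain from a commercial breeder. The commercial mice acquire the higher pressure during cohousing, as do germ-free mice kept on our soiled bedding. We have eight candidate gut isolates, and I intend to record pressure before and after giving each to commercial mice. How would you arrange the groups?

Put the implants in your facility's own mice. Cohousing and bedding move many species at once, so neither shows that a recipient can respond to just one. Your driver may depend on neighbors absent from both commercial and germ-free animals, and a before-and-after recording would then stay flat.

Start by looking for an antibiotic that brings your colony's pressure down. Use sequencing to confirm that it knocks back the candidates but preserves other residents, and keep recording after withdrawal for as long as the real experiment would last. Should pressure rebound with every drug, switch to pooled and leave-one-out inocula in commercial mice.

With a suitable drug, treat, withdraw, and gavage each group with one isolate for eight days. Reserve implants for untreated and antibiotic-only colony mates receiving saline. They distinguish restoration from spontaneous rebound, which an animal's earlier trace cannot do. Divide each isolate's rise above the antibiotic-only group by the gap between those two controls.

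The evidence behind this plan comes from a different trait, so repeat any hit in a fresh cohort.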